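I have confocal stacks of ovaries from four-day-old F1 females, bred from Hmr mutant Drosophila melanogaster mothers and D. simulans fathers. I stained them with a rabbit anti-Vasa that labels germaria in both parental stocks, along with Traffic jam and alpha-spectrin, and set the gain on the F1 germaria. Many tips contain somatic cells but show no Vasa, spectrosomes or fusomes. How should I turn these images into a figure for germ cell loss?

You can score the stacks you have and treat those tips as empty. False vacancies arise in this cross when the antibody sees only melanogaster Vasa, as the DSHB rat monoclonal does, because the youngest hybrid germ cells may display only the simulans protein. Your rabbit antibody labels germaria from both parents, so that cause is absent and no restaining is needed.

Work through the whole depth of each germarium and mark it occupied if it has any Vasa-positive germ cell. Mark it empty when Vasa, spectrosomes and fusomes are all missing. Divide the occupied count by the total scored, and plot one value per female beside the parental values. If you also tally stem cells, count only cells that have a round spectrosome and touch the niche.

In the legend, identify the antibody and say whether you imaged all ovaries or only developed ones. Extensive depletion is expected in these females, so a low occupancy is a believable biological result.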